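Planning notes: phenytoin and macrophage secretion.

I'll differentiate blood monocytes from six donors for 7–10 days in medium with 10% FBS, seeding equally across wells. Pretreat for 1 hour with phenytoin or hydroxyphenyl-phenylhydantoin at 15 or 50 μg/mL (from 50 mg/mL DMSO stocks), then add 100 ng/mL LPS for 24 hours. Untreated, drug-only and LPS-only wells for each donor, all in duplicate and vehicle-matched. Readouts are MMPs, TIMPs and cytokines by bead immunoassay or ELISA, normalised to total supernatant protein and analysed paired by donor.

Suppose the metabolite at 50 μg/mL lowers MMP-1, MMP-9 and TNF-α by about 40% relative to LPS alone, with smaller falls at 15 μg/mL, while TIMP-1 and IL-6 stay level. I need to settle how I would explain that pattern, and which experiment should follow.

These immunoassays respond to the antibody-recognisable protein accumulated over 24 hours, which depends on cell number, output per cell and recovery from the medium. They do not measure MMP activity.

Cell loss is the first alternative to consider. Total supernatant protein will be dominated by the 10% FBS, so normalising to it cannot correct for fewer living cells. However, explaining the result would require losing roughly 40% of secretory capacity early on, which should also lower IL-6 and TIMP-1. Both stay level, and IL-6 in particular shows that the cells still mount an LPS response. General toxicity or neutralisation of LPS is therefore unlikely, provided those two analytes were read within their standard curves. DMSO reaches only 0.1% and is matched, so it does not explain the difference either.

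The metabolite could also interfere with detection, but it would have to suppress three separate antibody pairs similarly while sparing two others. That is improbable, and spiking it into LPS-only supernatant would check it cheaply. Without a selective biological effect, the expected picture would be either no change or a broad decline across analytes, and neither matches this pattern.

The likeliest explanation is a concentration-dependent, selective dampening of part of the LPS response, lowering MMP-1 and MMP-9 relative to TIMP-1. Because TNF-α appears early and promotes MMP expression in macrophages, its reduction may drive the MMP falls, although parallel inhibition remains possible.

The next experiment should be a TNF-α add-back in the same donor-paired design, restoring the LPS-only concentration in metabolite-treated wells and including TNF neutralisation with and without the metabolite. Measure transcripts and secreted proteins at roughly 2, 6 and 24 hours, with viable cell counts alongside. Restored MMP output would support mediation through TNF-α, whereas persistent suppression would point to a separate effect on MMP expression or release.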